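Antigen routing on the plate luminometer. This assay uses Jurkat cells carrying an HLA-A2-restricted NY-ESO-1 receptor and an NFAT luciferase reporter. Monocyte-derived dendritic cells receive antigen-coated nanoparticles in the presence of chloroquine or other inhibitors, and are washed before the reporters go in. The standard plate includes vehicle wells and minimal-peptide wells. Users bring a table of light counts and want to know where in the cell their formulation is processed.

1. **Set aside dendritic cells from every treatment for HLA-A2 staining.** This is the essential step, because light output cannot distinguish poor processing from fewer presenting molecules. Three hours of 25 µM chloroquine can reduce surface HLA-A2 while peptide wells stay bright. Match dose, duration and activation state, and include a viability dye.

2. **Calculate retention for each donor.** Use (treated fluorescence − background) ÷ (vehicle fluorescence − background). Support for the chloroquine effect is limited, so your own value decides the matter.

3. **Dilute the control peptide until its light output matches the particles'.** Compare drug and vehicle there, since excess peptide probably hides losses by saturating the reporter. Staining is still required.

4. **Restrict the claim if retention is reduced or unknown.** Record drug sensitivity, and state that processing and MHC-I availability cannot be separated. Do not use retention as a correction factor, as its contribution is unquantified. Bafilomycin needs the same checks.

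5. **Assign routes using drugs that preserve HLA-A2 and viability.** Begin with epoxomicin at 0.25 µM, MG132 at 10 µM and cathepsin S inhibitor at 5 µM, present 30 minutes before and throughout a three-hour pulse. Inhibition by both proteasome drugs suggests a cytosolic route. Confirm this by TAP blockade or a cytosolic export assay, because inhibitors are indirect evidence.

6. **Run paired plates with and without 100 ng/ml LPS, added with the particles.** TLR4 stimulation can make presentation proteasome-dependent, so report each plate separately. This switch may not extend to every formulation. Avoid overnight prestimulation, which can deplete uptake receptors such as DC-SIGN.

7. **Add reporters immediately after washing and read at the earliest reliable time.** Reversible inhibition can fade while luciferase accumulates. Verify key findings with a T cell clone, using CD107a/b at 45 minutes and overnight interferon-γ, which can reveal LPS enhancement that an early reading misses.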